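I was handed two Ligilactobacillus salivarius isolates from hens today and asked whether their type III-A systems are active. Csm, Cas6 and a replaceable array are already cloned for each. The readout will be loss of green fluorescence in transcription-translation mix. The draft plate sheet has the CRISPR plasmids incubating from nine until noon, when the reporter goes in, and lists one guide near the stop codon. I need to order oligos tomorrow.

The three hours before the reporter goes in worry me. I see the appeal, since time to assemble helps Cascade. With Csm, that head start can wipe out repression, and I could end up calling two working systems dead. Perhaps Csm cannot keep up with new transcripts in aging extract, but that is untested.

I'll put everything in at time zero: 1 nM CRISPR plasmid, 0.5 nM reporter and, for our inducible T7 constructs, 0.2 nM polymerase plasmid with 0.5 mM IPTG. Reading starts immediately and runs for 16 hours at 29°C.

That late guide could also hide activity. I'll order several complementary to the early transcript, avoiding target flanks that pair with the crRNA tag, plus nontargeting and template-strand controls.

For each of three independent runs, I need (targeting − blank)/(nontargeting − blank), with mix alone as the blank. The template-strand value should sit near one.

These timing and position preferences rest on little evidence, so I can compare schedules once a guide works. If none works, I'll write "inconclusive" and try other early sites.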